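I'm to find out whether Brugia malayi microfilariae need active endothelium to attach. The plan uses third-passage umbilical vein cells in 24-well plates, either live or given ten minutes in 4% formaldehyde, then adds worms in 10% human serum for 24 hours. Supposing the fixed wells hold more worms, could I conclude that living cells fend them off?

My only baseline is something I'll have altered heavily. If preparing a control promotes the very outcome being measured, the real effect shrinks or changes sign. Fungal geneticists meet this when a strain with a switchable gene is defective before they switch it off, making the gene seem less important.

Here I'd be reading live minus fixed as the cells' contribution. Any stickiness created by formaldehyde would push that below zero, and I'd invent a defence. Fixation can in fact raise attachment in this system tenfold or more, perhaps by cross-linking or exposing binding sites, while azide-treated cells seem to bind much like live ones. Labs disagree, so I need to check ours.

So no, because fixation isn't a neutral off switch. I'll make the inert arm with sodium azide, two hours at 37°C and five warm PBS washes, using the lowest dose that inactivates while preserving confluence. I'll verify inactivity and coverage after washing and at 24 hours, confirm that the worms move normally, and keep fixed wells only as a separate test of surface modification.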